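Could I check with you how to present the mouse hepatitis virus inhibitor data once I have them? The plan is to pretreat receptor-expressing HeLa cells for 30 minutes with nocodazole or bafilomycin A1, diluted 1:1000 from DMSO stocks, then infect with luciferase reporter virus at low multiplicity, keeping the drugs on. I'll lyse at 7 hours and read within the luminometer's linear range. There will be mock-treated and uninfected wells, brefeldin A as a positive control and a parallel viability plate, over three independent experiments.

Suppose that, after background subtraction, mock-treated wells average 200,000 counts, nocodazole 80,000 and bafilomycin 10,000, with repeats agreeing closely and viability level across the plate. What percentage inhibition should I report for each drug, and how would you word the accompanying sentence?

Taken against the mock wells, nocodazole leaves 80,000 of 200,000 counts, or 40%, and bafilomycin leaves 5%. That gives 60% and 95% inhibition.

Could the DMSO account for some of that, by disturbing the cells or the viral envelope? If your mock wells contain medium alone, any solvent effect would be credited to the drugs. But a 1:1000 dilution gives only 0.1% DMSO, which HeLa cells routinely tolerate for much longer than seven and a half hours, and which is far below what it takes to disrupt a lipid envelope. Level viability fits with that. Both drugs also come with the same amount of solvent, so it cannot explain the eightfold gap between them. I would give the mock wells 0.1% DMSO as a matter of routine, but I wouldn't expect the numbers to shift noticeably.

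For the figure, normalise each experiment to its own mock wells, then plot the three values with their mean and standard deviation, alongside brefeldin A. Give the final drug concentrations in the legend.

The straightforward calculation holds, so I would write: "Nocodazole and bafilomycin A1 inhibited MHV infection by 60% and 95%, respectively, relative to mock-treated cells, as measured by luciferase activity at 7 hours post-infection, with no detectable loss of cell viability (mean of three independent experiments)."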